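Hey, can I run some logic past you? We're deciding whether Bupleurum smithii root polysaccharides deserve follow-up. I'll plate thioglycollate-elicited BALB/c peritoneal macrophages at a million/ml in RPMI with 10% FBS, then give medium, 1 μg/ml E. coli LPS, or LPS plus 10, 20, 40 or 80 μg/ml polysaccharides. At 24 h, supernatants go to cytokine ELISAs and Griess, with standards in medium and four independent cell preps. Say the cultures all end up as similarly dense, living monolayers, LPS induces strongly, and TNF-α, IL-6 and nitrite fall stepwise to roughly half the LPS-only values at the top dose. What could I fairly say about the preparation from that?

Let's start with what else could make three readouts fall together. The obvious candidate is cell loss, since fewer macrophages would make less TNF-α, IL-6 and nitrite. To explain a halving that way, we'd need to lose something like half the functioning cells at the top dose, with graded losses below it. We have similarly dense, living monolayers throughout, so that explanation fails. A small unnoticed difference in cell number couldn't produce an effect this large.

Next we can ask whether the preparation interferes with the measurements, given that our standards are in medium without it. It would have to hide about half the signal in two antibody assays and in a chemically unrelated colour reaction. That is a lot to ask of 80 μg/ml polysaccharide against a background of several mg/ml serum protein, so agreement between the ELISAs and Griess points to a real fall in output.

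We might also wonder about endotoxin, which plant extracts can carry. But we're already adding 1 μg/ml LPS, usually a near-saturating dose, so trace contamination would add little. Tolerance is also a poor explanation, because it needs earlier exposure and we're adding both together.

So we can fairly say that the preparation dose-dependently reduces LPS-induced TNF-α, IL-6 and nitrite accumulation in elicited mouse peritoneal macrophages, by about half at 80 μg/ml over 24 hours, without evident loss of viable cells. That is anti-inflammatory activity in this in vitro model, and it deserves follow-up. We haven't yet identified the active component, shown efficacy in animals, or established whether it acts on LPS availability, receptor binding or downstream signalling. Trying a stimulus that bypasses TLR4 would be a useful next step.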